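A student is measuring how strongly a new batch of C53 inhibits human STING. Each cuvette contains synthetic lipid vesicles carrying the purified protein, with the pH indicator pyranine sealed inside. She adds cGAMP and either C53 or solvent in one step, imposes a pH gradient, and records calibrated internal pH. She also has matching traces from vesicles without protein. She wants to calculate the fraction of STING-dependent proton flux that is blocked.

Begin with what lies between adding the compound and seeing the signal. In cells, STING must pass through the Golgi before most LC3 lipidation occurs. C53 supplied with agonist can stop that journey while sparing TBK1 phosphorylation, which is the reason to delay it until Golgi arrival. Findings vary between laboratories, so anyone using cells should check by microscopy.

Here, purified STING already sits in the membrane being measured. No delivery step contributes to the signal, and simultaneous addition is appropriate.

For vesicles of matched size and buffering, the initial rate of pH change, r, is proportional to proton flux. That flux is the sum of background leak and transport through STING. Subtraction therefore gives the protein's contribution:

s = r(with STING) − r(without protein).

Calculate s separately for C53 and solvent, using the corresponding blank for each, so that any effect of C53 on bare membrane is removed. The proportionality constant cancels in the ratio, leaving:

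Fraction blocked = 1 − s(C53) / s(solvent).

She can apply this directly to her existing traces.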